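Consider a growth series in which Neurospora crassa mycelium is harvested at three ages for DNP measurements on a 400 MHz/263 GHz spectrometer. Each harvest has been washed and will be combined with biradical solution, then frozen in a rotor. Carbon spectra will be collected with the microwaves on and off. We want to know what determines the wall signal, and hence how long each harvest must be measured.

Polarization originates near radicals and spreads by proton spin diffusion over a distance of roughly √(DT₁), where D is the spin diffusion coefficient and T₁ is the relaxation time.

In a simplified model, a fraction f of the wall lies within reach and gains a factor E, while the remainder gains nothing. Therefore, ε = I(on)/I(off) = fE + (1 − f).

If dense wall material excludes the radical, f approaches zero and ε approaches 1, whatever E the instrument delivers. This probably explains why even prolonged stirring can fail. Signal-to-noise grows as ε√t, so the required time t scales as 1/ε². Raising ε from 1 to around 30 shortens it about 900-fold.

Preparation must therefore raise f. Grind about 5 mg of each harvest for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Near 100 K, measure ε on the wall peaks at 99–105 ppm, and regrind if only the solvent responds. Evidence across fungi is thin and E varies with field, so budget time from each rotor's measured value.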